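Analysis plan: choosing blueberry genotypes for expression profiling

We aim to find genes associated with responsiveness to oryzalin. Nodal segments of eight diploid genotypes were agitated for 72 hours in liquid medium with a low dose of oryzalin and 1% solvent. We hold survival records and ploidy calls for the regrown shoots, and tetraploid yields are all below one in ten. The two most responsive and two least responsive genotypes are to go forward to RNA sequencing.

Ranking variable. Responsiveness will be defined as treated tetraploid yield minus the same genotype's solvent-only yield. Agitation in liquid with solvent can itself produce polyploid shoots, so ranking these low raw yields could send us sequencing differences unrelated to oryzalin. Such doubling is sparsely documented and may vary among genotypes, so no shared correction will be applied.

Additional data. Each genotype will be treated again beside an equally large drug-free group with identical solvent, agitation, duration and transfers. We will aim for at least 60 survivors per group, recognizing that small differences need many more. One shoot per survivor, controls included, will undergo flow cytometry. Untreated stock will be checked for mixoploidy.

Estimation. Tetraploids will be counted apart from mixoploids and octoploids, and expressed per starting explant and per survivor. Each difference will receive a 95% confidence interval and Fisher's exact test.

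Decision rule. A genotype qualifies as responsive only if it clearly exceeds its own control. If the intervals cannot distinguish high responders from low ones, sequencing will wait.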